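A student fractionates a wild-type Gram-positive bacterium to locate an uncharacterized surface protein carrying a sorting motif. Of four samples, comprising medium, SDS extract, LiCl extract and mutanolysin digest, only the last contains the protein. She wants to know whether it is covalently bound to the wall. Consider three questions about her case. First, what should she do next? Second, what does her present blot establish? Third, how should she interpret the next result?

Compare all four fractions, at matched cell equivalents, with those of a sorting-motif mutant or a complete sortase knockout. That answers the first question.

For the second, her blot establishes tight association and nothing stronger. Some proteins behave exactly this way with no sortase present, because washing leaves some non-covalent interactions intact and digestion removes whatever wall held them.

For the third, redistribution into the mutant's medium or extracts supports motif-dependent or sortase-dependent anchoring, even if it is partial. An unchanged pattern is inconclusive. Either way, direct proof of the bond takes chemical analysis.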